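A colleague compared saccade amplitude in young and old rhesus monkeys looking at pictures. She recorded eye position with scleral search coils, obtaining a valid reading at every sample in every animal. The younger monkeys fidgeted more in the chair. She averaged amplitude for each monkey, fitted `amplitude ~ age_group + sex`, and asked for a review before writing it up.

Her model is appropriate. Fidgeting raises concern when it costs one group more samples, because gaps cut saccades short and can imitate a difference in eye behavior. In that case, even recordings that pass quality screening call for an additional fit with percent invalid samples as a continuous covariate. Here the coils delivered every sample, so no saccade was interrupted and the covariate would be zero for all animals. She should report the age group estimate and its confidence interval from the model she has already fitted.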